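When does a low score mislead? A heat-set legume gel containing calcium may compress easily, probably because it holds enlarged air bubbles. Someone who measures only hardness blames the protein network, although its stiffness under tiny deformations may be unchanged.

Likewise, a scarce protein may correlate poorly with a membrane marker in super-resolution images, probably because patchy labelling and few photons add noise. Each score depends partly on something that it wasn't meant to measure.

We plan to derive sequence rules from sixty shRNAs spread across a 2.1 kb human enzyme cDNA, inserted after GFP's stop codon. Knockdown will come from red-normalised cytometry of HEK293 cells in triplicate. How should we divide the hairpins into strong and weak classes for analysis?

The candidates occupy unequal positions, and any positional contribution to their scores will pass into the classes built from them.

| Case | Score | Intended property | Extra influence |
|---|---|---|---|
| Gel | Hardness | Network strength | Voids |
| Image | Correlation | Colocalisation | Abundance |
| Reporter | GFP loss | Potency | Distance from GFP |

Long inserts can understate knockdown, and distal sites tend to look weaker. Good hairpins could enter the weak class and corrupt our rules, and moving the cutoff would not restore their order.

Before classifying, split the target into overlapping reporters of about 400–650 bp. Test each hairpin against its own fragment and that fragment's controls. Plot knockdown against distance, and retest suspiciously weak distal sites nearer GFP. Then call hairpins strong above about 75%, provided that red fluorescence stays near control.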